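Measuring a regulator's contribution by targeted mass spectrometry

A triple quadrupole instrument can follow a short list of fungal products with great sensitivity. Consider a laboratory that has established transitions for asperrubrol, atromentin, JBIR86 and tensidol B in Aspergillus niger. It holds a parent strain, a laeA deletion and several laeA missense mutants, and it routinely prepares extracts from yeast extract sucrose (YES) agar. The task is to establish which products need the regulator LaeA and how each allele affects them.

The most consequential choice is the agar. YES supports abundant production, but it also lets strains lacking LaeA make asperrubrol, atromentin and JBIR86. Three of the four targets would thus persist even in the deletion, and no gain in sensitivity could correct the resulting impression. Czapek yeast autolysate (CYA) agar exposes the requirement while supporting nearly as many compounds, which makes it the better single medium.

1. Prepare CYA with 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar per liter.
2. Inoculate replicate plates of every strain and keep them dark at 25 °C for seven days.
3. Cut three plugs from each plate and extract them with ethyl acetate, dichloromethane and methanol. Evaporate the solvent and take up the residue in methanol.
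4. Verify each target in the parent, then divide each mutant's peak area by the parent's. A ratio near zero indicates dependence. Add a full scan if possible, because a fixed panel misses products gained in the mutant, such as aspernigrin A.
5. Judge dependence from the deletion and confirm it by complementation. Missense alleles can behave differently and may retain tensidol B when a deletion loses it.
6. Record culture pH, since loss of LaeA weakens acidification. Repeating at controlled pH tests whether a change is indirect.

Conclusions apply only to the medium used. A ratio near one in the deletion means that LaeA is dispensable there, and an expected loss that fails to appear calls for a leaner medium.

The mechanism of the bypass is unknown, and the evidence covers one lineage and one incubation time on agar. Growing the parent and deletion on both agars, with a second harvest date, shows whether it applies locally.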